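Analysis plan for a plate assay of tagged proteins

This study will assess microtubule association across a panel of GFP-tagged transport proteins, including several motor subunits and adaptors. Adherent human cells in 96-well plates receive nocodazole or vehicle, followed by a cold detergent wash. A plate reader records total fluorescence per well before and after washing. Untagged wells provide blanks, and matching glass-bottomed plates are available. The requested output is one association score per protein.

We will calculate retention as blank-corrected fluorescence after washing divided by that before washing, then average log2(nocodazole retention/vehicle retention) across replicates.

This score will be reported as net redistribution. The reader sums all retained structures, including nuclei, so drug-treated wells cannot be subtracted as a constant non-microtubule background. In particular, nocodazole can increase retained dynein, dynactin, BICD2 and LIS1 despite removing tubulin, apparently by recruiting them to the nuclear envelope. Subtraction would assign these proteins a negative amount of binding.

Plates will be accepted when antibody-stained control wells lose tubulin and MAP4. Dynein and its partners will be excluded from normalisation and acceptance criteria.

Negative scores will nominate microtubule association, and positive scores will nominate relocation. Scores near zero will remain inconclusive, because opposing movements can cancel and weak interactions may not withstand washing.

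Locations will be assigned by microscopy of washed and unwashed wells under both treatments, with nuclear rim intensity measured separately. Since the underlying fractionation evidence covers only one human line, DYNC1LI1 imaging will test whether our cells show this recruitment.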